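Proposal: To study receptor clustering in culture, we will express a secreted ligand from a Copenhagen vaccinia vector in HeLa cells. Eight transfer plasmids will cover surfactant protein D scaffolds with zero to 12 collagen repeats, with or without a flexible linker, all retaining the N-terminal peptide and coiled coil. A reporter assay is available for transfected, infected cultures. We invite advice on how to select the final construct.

Review: Many readers will fear that removing collagen prevents oligomerisation, but the retained peptide and coiled coil support it.

My concern is that the easiest material to assay is made by a different route from the material you ultimately need. Such a preview blends each protein's potency with its yield on that route. Should yields shift unequally later, the apparent best becomes a poor choice.

Selecting on transfected cultures could favour a collagen design whose virus secretes too little, and you might then conclude that the ligand clusters its receptor weakly.

Specifically, 12-repeat fusions can head the plasmid ranking and then be poorly expressed from the genome, where a collagen-free fusion with a linker clearly overtakes them. This can occur with identical cassettes and cells. Its cause, and its reach across fusion partners, are unknown.

Please commit to building the best collagen-free design alongside the leading collagen design, wherever it places. Compare sequence-verified, titred stocks in HeLa cells at matched multiplicity and harvest time, with saved screening supernatants in the same assay. Titrate to a fixed, unsaturated reporter signal, and make reproducible activity per volume from the recombinants your selection criterion.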